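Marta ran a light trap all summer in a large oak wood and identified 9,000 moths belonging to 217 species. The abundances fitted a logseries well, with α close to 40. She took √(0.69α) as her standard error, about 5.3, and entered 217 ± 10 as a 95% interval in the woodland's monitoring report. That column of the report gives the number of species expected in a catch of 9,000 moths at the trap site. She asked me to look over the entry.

Her calculation can stand. Fisher's variance, which approaches α ln 2 in large samples, misleads when it is attached to a total projected far beyond the sample. Going from 1% of a region to all of it, the true standard error is roughly three to five times greater.

Marta's figure, however, refers to a catch of the size she actually identified. No unseen species have been added, and chance variation between such catches is what Fisher's formula describes. With 9,000 moths far exceeding α, the plateau value is appropriate. I approved 217 ± 10.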